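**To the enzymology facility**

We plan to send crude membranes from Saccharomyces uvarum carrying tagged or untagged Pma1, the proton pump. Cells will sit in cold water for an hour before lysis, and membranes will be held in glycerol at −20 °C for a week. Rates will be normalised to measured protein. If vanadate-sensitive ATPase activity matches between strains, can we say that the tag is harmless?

**Reply**

Unequal membrane yield is the usual concern, but your protein normalisation covers that. We're more concerned that both samples undergo a temperature treatment first, since this can strip out a labile activity and leave two hardy remainders that agree. Heating serum, for instance, probably damages a carrier of the signalling protein Wnt3a, while large Wnt assemblies persist and mask the change.

If your pump goes the way of that carrier, other ATPases will supply the reading, and a crippling tag could pass.

In S. cerevisiae, starvation removes some 80% of Pma1 activity and frozen storage about half, even with glycerol. The vanadate-sensitive activity surviving both can be purely oligomycin-sensitive background. We suspect your species is similar, and can check with fresh and thawed halves of one preparation.

Please harvest without the water step and bring membranes on ice that day. We'll measure inhibition by 400 µM vanadate, subtract inhibition by 40 µM oligomycin, and compare the strains on what remains.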